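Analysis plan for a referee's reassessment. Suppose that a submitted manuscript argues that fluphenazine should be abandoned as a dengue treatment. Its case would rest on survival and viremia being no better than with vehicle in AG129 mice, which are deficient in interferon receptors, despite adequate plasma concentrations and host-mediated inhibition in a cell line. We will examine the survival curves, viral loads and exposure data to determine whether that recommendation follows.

All the negative evidence would come from one immune-deficient strain, while the drug acts on the host. Its close relative trifluoperazine also leaves AG129 survival unimproved, and inhibits dengue in wild-type macrophages but not AG129 macrophages. Fluphenazine may share this behavior, which reanalyzing survival would not detect.

**Data to request.** We will ask for fluphenazine and vehicle to be tested in infected bone marrow-derived macrophages from both AG129 and wild-type mice, at a common concentration.

**Validity.** Cultures must retain viability, and vehicle wells must support viral growth.

**Primary analysis.** We will calculate log reductions in viral RNA and infectious titer from each strain's own vehicle, then compare those reductions between strains.

**Recommendation.** If AG129 cells respond, we will accept the adequately exposed animals as evidence against the drug. If the response is restricted to wild-type cells, we will support neither abandonment nor a claim of efficacy. We will require the authors to describe the question as unsettled and to test primary human cells next, as normal mice eliminate dengue rapidly.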